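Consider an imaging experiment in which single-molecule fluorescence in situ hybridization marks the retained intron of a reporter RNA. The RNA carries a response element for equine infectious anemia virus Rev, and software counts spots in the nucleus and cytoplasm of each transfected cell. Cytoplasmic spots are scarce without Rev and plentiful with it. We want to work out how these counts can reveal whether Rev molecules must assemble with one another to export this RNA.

The natural first move is to substitute the multimerization mutant L95D and count the spots lost. Consider, however, how a spot arises. In a rough model below saturation, the cytoplasmic count above the no-Rev background, relative to wild type, is R = A × M. Here A is relative nuclear availability of Rev, and M is the fraction of this transcript's export that survives weakened multimerization.

L95D also disrupts nuclear localization. With A very small, R approaches zero whatever M is.

We must therefore restore A, either by attaching an SV40 nuclear localization signal to the C-terminus of L95D or by using E109K, which localizes normally but retains some self-association and can miss dependence. Verify localization by immunostaining.

The fusion restores A only partly, so also image a short Rev-dependent RNA whose M should be near one. Then R(reporter)/R(short) approximates M. Values clearly below one across Rev doses support dependence, although this model is only a guide. Keep absolute counts, since nuclear decay can flatter cytoplasmic-to-nuclear ratios.

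Finally, M tends to fall as RNA lengthens, retained introns included, so each transcript needs its own measurement.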